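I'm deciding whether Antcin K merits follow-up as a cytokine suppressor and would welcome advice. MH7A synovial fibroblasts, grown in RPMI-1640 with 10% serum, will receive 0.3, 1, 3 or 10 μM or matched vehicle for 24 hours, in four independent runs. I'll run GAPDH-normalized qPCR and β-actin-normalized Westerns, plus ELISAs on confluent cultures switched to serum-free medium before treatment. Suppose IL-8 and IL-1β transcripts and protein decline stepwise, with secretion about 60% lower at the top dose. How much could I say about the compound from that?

Your ELISA responds to the cytokine accumulated in each well, so fewer or sicker cells could lower it without any specific suppression. Toxicity deserves particular thought in the serum-free cultures, where more of a lipophilic compound is unbound. For cell loss alone to explain a 60% fall, however, you would need to lose more than half of a confluent monolayer's output within a day, which should be obvious under the microscope. Slower proliferation would contribute little at confluence.

If the compound only removed cells, you would expect lower secretion and lower RNA and protein yields, with roughly unchanged cytokine levels relative to GAPDH and β-actin. Your supposed result instead shows less transcript and protein per unit of remaining cell material. Sublethal injury could lower short-lived transcripts before the housekeeping signals, but stress often raises IL-8, and membrane damage tends to release IL-1β. Toxicity is therefore an unlikely explanation for the whole graded pattern at 10 μM and below. A viability reading in the serum-free condition would be a cheap way to document this.

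The compound could also interfere with antibody binding or enzyme detection in the ELISA, but that would not lower the qPCR and Western signals too. Likewise, a shifting reference would require both GAPDH and β-actin to rise substantially and would leave the secretion result unexplained. The three readouts have different weaknesses, which makes their agreement persuasive.

You could reasonably say that Antcin K reduces basal IL-8 and IL-1β expression and secretion in MH7A cells in a concentration-dependent way, with about 60% less secretion at 10 μM, probably acting at least partly through mRNA abundance. That merits follow-up. It does not yet establish a target, selectivity or benefit in arthritis, so I would next test TNF-stimulated cells and primary synovial fibroblasts.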